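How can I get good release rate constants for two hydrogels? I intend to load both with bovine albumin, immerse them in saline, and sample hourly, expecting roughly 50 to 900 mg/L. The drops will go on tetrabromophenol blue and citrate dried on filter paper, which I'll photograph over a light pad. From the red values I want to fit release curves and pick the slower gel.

Make your paper at pH 4 before collecting any time points. Your rate constants depend on resolving small hourly increases, and the customary pH 3 recipe gives only a half to a third as much red-channel change for each increase. The price of pH 4 is a slightly poorer linear fit. Deposit 5–10 mM dye and 250 mM citrate separately, and resist adding more buffer, which flattens the response. Photograph saline standards covering 0–1000 mg/L with each batch, convert your readings to concentrations, and then fit the curves and choose the slower gel.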